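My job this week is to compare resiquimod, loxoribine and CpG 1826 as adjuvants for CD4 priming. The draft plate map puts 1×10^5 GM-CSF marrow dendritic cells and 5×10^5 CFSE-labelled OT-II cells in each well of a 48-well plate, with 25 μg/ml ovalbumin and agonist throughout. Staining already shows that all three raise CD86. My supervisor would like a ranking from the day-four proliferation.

As drawn, this plate could put all three below ovalbumin alone. The activated dendritic cells will produce prostaglandin E2 as well as nitric oxide, and an NO synthase inhibitor by itself will barely help. The essential change is to cross it with a cyclooxygenase inhibitor.

Every condition, including vehicle and antigen-free wells, will therefore start with solvent, L-NMMA at 40 μM, indomethacin at 10 μM, or the pair. An uninhibited series with 0.1 μM peptide may separate agonists that all erase the protein response.

At harvest I will collect CFSE profiles, live counts and dead CD4 fractions, and assay supernatants for nitrite, prostaglandin E2 and IFN-γ. If rescue is partial, residual mediators will guide inhibitor titration. My denominator is always ovalbumin alone with matching inhibitors.

My supervisor will get two columns, showing stimulation under double blockade and suppression without it. A compound with milder suppression and lower mediators might beat the rescued leader in vivo. That association is poorly established, so I will propose checking expansion about eleven days after immunisation.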